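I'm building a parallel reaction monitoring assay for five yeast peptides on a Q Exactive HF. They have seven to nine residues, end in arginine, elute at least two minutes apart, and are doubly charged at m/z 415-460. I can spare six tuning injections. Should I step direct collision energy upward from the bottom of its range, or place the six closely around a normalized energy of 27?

Most people would ask whether five targets leave enough scans across each peak, but yours elute separately, so they needn't compete for time. What concerns me is that your second option never tries a much milder treatment. A step meant to break one bond can, if forced, go on to break others that you needed.

Chemists meet this when they free one sulfur group on a small antibody fragment to anchor it to a lipid. Harsh reduction probably opens an internal bond as well, and they get less of the singly anchored product.

Your equivalent is a collision that cleaves the peptide and then, probably, breaks the useful pieces too. A tight search around 27 could select the least damaging of six excessive settings and cost you sensitivity.

Take the first option. On the Q Exactive Plus, short, doubly charged, arginine-terminated peptides in your range usually give most signal at a direct energy of 10-12, at or just above the minimum and about half what normalized 27 converts to. For the HF that is only a suspicion, which your series will test. Use five injections to go up from the lowest allowed value in steps of 2, and the sixth for normalized 27. Plot individual and summed fragment areas, extending later if they are still rising. If the first setting wins, accept it and note that it is the instrument's limit.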